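A marker known to be selective in one setting may pick out additional things in another.

Neuroscientists use the marker CX3CR1 to remove microglia, the immune cells of the mouse brain and spinal cord. Macrophages in sensory ganglia are removed too, and because they also promote pain, testing before they return risks crediting their effects to microglia.

The dye DiI fills a row of three sensory neurons in two related worms. Copying names between the species probably mislabels all three, since one neuron appears to gain uptake as another loses it. In both cases, a convincing result conceals what was actually selected.

**Exercise**

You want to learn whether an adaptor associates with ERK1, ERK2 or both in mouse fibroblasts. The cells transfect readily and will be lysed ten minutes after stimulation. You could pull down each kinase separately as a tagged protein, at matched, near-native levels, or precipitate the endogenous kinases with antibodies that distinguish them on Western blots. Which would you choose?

**Solution**

The second route assumes that discrimination between denatured relatives survives in native lysate, and wherever such an assumption fails, the target inherits a bystander's properties. The ERK2 antibody is our CX3CR1, ERK1 is the ganglion macrophage, and the expected band reassures as falsely as three filled neurons. An ERK1 partner might thus be assigned to ERK2. Unlike the mouse experiment, this one cannot be rescued by waiting.

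Choose the tags. These particular antibodies may be sound, but blots cannot establish that: an apparently specific anti-PKM2 can precipitate PKM1 and IP3 receptors with no PKM2 present. Before accepting any endogenous confirmation, probe input, IgG and IP lanes for both kinases, and repeat in bait-knockout lysate. Adaptor and sister kinase should be absent from that pulldown, though present in its input.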